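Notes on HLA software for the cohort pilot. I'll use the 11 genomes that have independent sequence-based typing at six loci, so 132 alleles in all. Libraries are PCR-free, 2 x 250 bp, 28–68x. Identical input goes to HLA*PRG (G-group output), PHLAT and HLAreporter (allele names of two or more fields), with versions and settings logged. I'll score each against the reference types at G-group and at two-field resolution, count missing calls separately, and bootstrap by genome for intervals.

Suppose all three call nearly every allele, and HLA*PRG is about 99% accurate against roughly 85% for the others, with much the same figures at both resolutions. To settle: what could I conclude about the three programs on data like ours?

My first worry is that I could be scoring nomenclature. A G group pools alleles with identical sequence across the peptide-binding exons, so a program that names one member could be marked wrong against a reference naming another, while HLA*PRG gets credit for the whole group. To explain the result, that would have to account for most of the gap between about 131 and 112 correct alleles. But converting every call to G groups removes this penalty, and the gap persists there. A few two-field names map to several G groups, so I need one consistent rule and database release for those, but they are unlikely to supply 19 errors. Missing calls can't explain it either, since there are hardly any.

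Next I wonder whether one or two awkward genomes could produce the difference. Each contributes only 12 alleles, so two would have to fail almost completely in both competing programs. That seems unlikely at 28x or more, and the bootstrap by genome, applied to the paired differences, would expose it.

I could therefore conclude that, with these versions and settings, HLA*PRG identifies alleles at these six loci more accurately than PHLAT or HLAreporter on PCR-free 2 x 250 bp genomes like ours, making roughly one error against about 20 each. That is good reason to choose it for the cohort. Eleven genomes leave the exact percentages loose, and I couldn't rank the other two or extend the result to exomes, shorter reads or differences outside the typed exons.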